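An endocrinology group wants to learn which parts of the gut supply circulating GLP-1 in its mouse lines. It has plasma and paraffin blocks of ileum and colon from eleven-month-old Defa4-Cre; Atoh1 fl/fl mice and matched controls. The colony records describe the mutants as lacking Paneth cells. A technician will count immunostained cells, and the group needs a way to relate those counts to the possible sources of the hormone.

A region's endocrine cell count depends on whether its progenitors still have Atoh1, whatever cell the Cre driver nominally targets. The analysis follows from this.

1. Gut GLP-1 comes from enteroendocrine cells, which share their requirement for Atoh1 with goblet and Paneth cells.
2. All three lineages are therefore at risk wherever the driver operates. In this cross, loss extends beyond Paneth cells with age but spares the colon.
3. At eleven months, the ileum may thus have few hormone-producing cells. Trusting the colony records would credit it with secretion it cannot supply.

Stain both regions for chromogranin A, GLP-1, MUC2 and lysozyme. For each marker normally present in a region, calculate:

Retention = mutant cells per unit / age-matched control cells per unit.

Use crypt-villus units in ileum and crypts in colon. Expect low ileal retention and colonic retention near one. Score DCLK1 separately, since ileal tuft cells can arise without Atoh1.

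This expectation rests on limited observations in inflamed mice. If your counts confirm it, these animals can help separate colonic from small intestinal hormone supply, although counts alone do not measure secretion.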